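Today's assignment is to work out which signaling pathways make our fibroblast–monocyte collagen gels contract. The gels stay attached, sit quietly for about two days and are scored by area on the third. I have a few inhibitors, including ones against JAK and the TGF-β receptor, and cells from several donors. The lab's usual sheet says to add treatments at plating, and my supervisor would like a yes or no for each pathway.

I cannot justify a "no" from a plating dose alone. Tofacitinib can look useless on that schedule and still stop most contraction if withheld until 24 h. Nor can I shift everything later, because TGF-β receptor blockade can lose its effect by then. Addition time has to be a variable.

Each inhibitor therefore needs vehicle, 0 h and 24 h triplicates from every donor. The delayed wells must have a drug-free first day, and they will be my main JAK test. I will spike the existing medium to keep secreted factors, balance vehicle on both days and check that controls have not begun shrinking before the later addition.

At 72 h, I will compute 100 × (uncontracted area − final area) / uncontracted area and compare donor means with their paired vehicle values.

Since the early failure has no established explanation, topping up from plating is no safe shortcut. Support for exactly 24 h is also slim. If JAK still looks irrelevant, I will verify phospho-STAT3 suppression and sample other times before contraction starts.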